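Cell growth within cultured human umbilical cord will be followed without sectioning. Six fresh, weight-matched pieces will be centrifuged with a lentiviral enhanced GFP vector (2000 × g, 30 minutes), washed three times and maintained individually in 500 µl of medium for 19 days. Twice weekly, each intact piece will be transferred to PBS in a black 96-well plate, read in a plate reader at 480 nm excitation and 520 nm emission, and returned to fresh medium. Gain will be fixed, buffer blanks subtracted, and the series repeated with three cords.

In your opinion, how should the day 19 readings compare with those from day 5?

Lentiviral GFP usually approaches full expression in roughly three to five days, and the integrated gene passes to daughter cells. Since the protein turns over within days, later signal should mainly follow living labelled cells. Even slow doubling, every one to two weeks, would give roughly two to four times as many by day 19.

Cord matrix autofluoresces at these wavelengths, and PBS blanks will not remove that. As a rough estimate, ten thousand labelled cells with several million GFP molecules each give about 1 nM in 100 µl, which is detectable. The vector mainly reaches surface cells, where light escapes best. Background may be comparable, but should be fairly steady: if it equals the initial GFP signal, a tripling still appears as a doubling. It would need to be around ten times larger to bury that rise in positioning noise.

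Medium exhaustion could limit growth. A piece fitting the well might hold roughly 100,000 to 200,000 cells, using around 1 to 2 µmol of glucose between feeds, against 3 to 12 µmol supplied. That could slow late growth without reversing it. Cells could also migrate onto the plastic and be left behind, but outgrowth generally needs a week or so of undisturbed attachment, which your transfers interrupt.

I would expect day 19 readings to be higher than day 5, perhaps around twofold, mainly reflecting expansion of labelled cells near the surface. An untransduced piece read alongside will let you subtract tissue background when estimating the size of that rise.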